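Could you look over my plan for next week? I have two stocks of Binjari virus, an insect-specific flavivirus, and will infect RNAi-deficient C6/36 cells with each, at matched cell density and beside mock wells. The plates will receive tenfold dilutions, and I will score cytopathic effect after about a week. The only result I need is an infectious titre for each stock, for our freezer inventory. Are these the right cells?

Yes, C6/36 suits this job. Acute Binjari infection does injure these cells badly, taking away more than half their viability in about four days. That matters when you add a second virus and interpret its poor growth as superinfection exclusion, because you are then measuring growth in failing cells. Your plates receive one virus, and you only want its titre. The injury is the very signal you are scoring.

1. Seed 96-well plates evenly and let the cells attach.
2. Inoculate eight wells per dilution, changing tips between dilutions. Extend the series far enough to reach wells that are all negative.
3. Incubate at 28 °C, with mock wells on every plate.
4. Score each well as positive or negative against the mocks, reading both stocks on the same day.
5. Find the 50% endpoint by the Reed–Muench method. Divide the reciprocal of that dilution by the inoculum volume in millilitres to get TCID50 per millilitre.

You need no additional cell line or viability assay. Go ahead and titrate both stocks as planned.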